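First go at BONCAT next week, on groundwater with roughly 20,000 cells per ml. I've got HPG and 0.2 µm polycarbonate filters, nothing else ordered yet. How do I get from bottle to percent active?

You incubate with HPG, fix, filter, click a fluorescent azide onto the new protein, and count what fraction of DAPI-stained cells light up. Order the reagents today: a picolyl azide dye such as AZDye 488, copper sulfate, THPTA, sodium ascorbate, aminoguanidine, formaldehyde, PBS, ethanol, DAPI, antifade and 0.45 µm support filters. A click kit is a convenient alternative, but check that its dye is a picolyl azide, which chelates copper and reacts more efficiently, revealing faint cells that standard azide can miss.

Set up three 50 ml bottles with HPG, one without, and one killed with 2% formaldehyde 30 minutes before adding HPG. I'd start with 1 µM for six hours, dark and at aquifer temperature. Groundwater can be slow, so also try 24 hours and, if you can, 50 nM and 10 µM. Higher doses and longer incubations give more signal but disturb the community more. If the water is anoxic, use sealed bottles without headspace.

Fix with 2% formaldehyde for an hour at room temperature. Filter each bottle onto a 25 mm membrane under gentle vacuum, giving roughly 50 cells per 100 µm square field. Rinse with PBS and water, dry, and store at −20 °C. Cut the filters into quarters so you have spares, and dip those you're staining in 50, 80 and 96% ethanol for three minutes each.

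For the click, premix 1.25 µl of 20 mM copper sulfate, 2.5 µl of 50 mM THPTA and 1 µl of 1 mM dye for three minutes. Add this to 220 µl PBS containing 12.5 µl each of 100 mM aminoguanidine and freshly made 100 mM ascorbate. Submerge the pieces for 30 minutes in a closed tube in the dark. Wash three times in PBS and once in 50% ethanol, stain with 1 µg/ml DAPI, rinse and mount.

Image 500 to 1,000 cells per bottle at fixed exposure. Set the cutoff at the 99th percentile of control cell brightness, then divide positives by DAPI cells. If membrane background hides faint cells, dry a clicked spare face down on a slide thinly coated with 3% gelatine, peel it off and image the cells on the glass. Treat controls alike and check DAPI counts for losses. Practise on HPG-fed E. coli in minimal medium first, so you know the chemistry works.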